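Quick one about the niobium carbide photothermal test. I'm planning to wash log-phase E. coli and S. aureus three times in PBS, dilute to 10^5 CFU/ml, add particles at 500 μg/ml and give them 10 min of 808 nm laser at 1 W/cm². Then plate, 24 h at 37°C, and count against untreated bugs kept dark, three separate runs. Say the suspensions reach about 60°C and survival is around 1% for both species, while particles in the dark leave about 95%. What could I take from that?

I picture a bacterium lifted out of log phase and washed into PBS. It stops growing but tolerates the wait well. Then it meets the particles, and the 95% dark survival tells me that contact, toxicity and clumping cost it little on this timescale.

Next the laser comes on, and I wonder whether the light alone could kill it, since there is no laser-only group. The cell receives 600 J/cm², but neither species absorbs much at 808 nm, and this intensity is far below that of the focused beams that damage optically trapped bacteria. Water absorbs roughly 2% per centimetre here, which gives about 3°C of warming over ten minutes even without heat loss. The buffer would need to approach 50°C to begin killing appreciably, so neither route plausibly explains a 99% loss.

With the dark, strongly absorbing particles around it, the cell instead warms over several minutes towards 60°C. Any heat shock response is soon overwhelmed as proteins unfold and ribosomes and membranes fail. A few minutes near that temperature can readily give two logs of killing in either species, so I don't need another mechanism.

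Finally, it cools and waits to be plated. Some injured cells may recover slowly and be missed at 24 hours, but on nonselective agar I would expect that to shift the exact count modestly, without erasing a hundredfold drop. At 1% survival there are still about 100 colonies per 100 μl plated undiluted, which is comfortably countable.

I would take this as good evidence that the illuminated particles reduce culturable E. coli and S. aureus by about 99% under these conditions, most likely through photothermal heating, with little dark toxicity. A laser-only sample would complete the figure, and I expect it to show near-full survival. Claiming any effect beyond bulk heating would need a water-bath comparison following the same temperature curve.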